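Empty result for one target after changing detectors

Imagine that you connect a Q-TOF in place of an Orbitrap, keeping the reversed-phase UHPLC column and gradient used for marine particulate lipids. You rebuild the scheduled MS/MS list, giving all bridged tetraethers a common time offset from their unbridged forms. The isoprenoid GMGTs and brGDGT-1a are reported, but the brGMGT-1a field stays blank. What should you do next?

Check the shared offset. Isoprenoid GMGTs leave the column a few minutes sooner than their unbridged forms, whereas brGMGT-1a, on one reversed-phase method, leaves about 0.4 and 0.7 minutes later than brGDGT-1a as a split peak. A schedule suited to the former looks too early for the latter, whichever detector is attached.

In the full scans, extract m/z 1019.994 at about 3 ppm. Look directly behind brGDGT-1a, then everywhere else. Acquire MS/MS on each candidate and use published spectra to rule out brGDGT-1b. Reschedule around the peaks that match brGMGT-1a.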